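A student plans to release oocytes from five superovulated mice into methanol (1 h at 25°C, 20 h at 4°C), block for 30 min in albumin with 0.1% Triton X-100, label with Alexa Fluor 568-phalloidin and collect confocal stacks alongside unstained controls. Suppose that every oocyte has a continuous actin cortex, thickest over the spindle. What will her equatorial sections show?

Phalloidin binds at a site between neighbouring subunits of an actin filament, so staining depends on the filament keeping its native structure. Methanol fixes by dehydrating and precipitating proteins, which disrupts that site. After 21 hours in methanol, little of it will remain, and rehydration in albumin and Triton will not restore it.

One might wonder whether long fixation could create false holes in the cortex, for example through uneven formaldehyde cross-linking. No formaldehyde is used here, however, and holes would only be recognisable in an otherwise well-stained ring. The loss of binding affects the whole cortex in oocytes from all five mice. Unstained controls will reveal autofluorescence, but cannot distinguish failed labelling from absent actin. She should instead fix in roughly 4% methanol-free formaldehyde for 20 to 30 minutes, then permeabilise and stain.

As planned, her equatorial sections will show little or no cortical fluorescence, at most a faint, diffuse or patchy signal, with no dependable ring or thickening over the spindle, even though both were present in life.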